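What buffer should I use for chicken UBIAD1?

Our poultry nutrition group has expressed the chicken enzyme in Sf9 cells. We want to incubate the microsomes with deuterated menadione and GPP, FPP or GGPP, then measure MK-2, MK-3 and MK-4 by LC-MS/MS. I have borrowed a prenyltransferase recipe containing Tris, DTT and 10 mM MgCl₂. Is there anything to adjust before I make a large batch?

Accepted answer: Leave the magnesium out of the batch. It is customary for UbiA-family enzymes, but with human UBIAD1 in microsomes its effect reverses with the donor. GGPP gives the most MK-4 with none added, whereas the GPP and FPP reactions improve up to 30 mM. Your recipe could therefore exaggerate the use of short donors.

Start with 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 100 nM labelled menadione, 100 nM donor and 5 µg microsomal protein in 1 mL. Give each donor its own series of 0, 0.1, 1, 10 and 30 mM MgCl₂, and include mock-infected and DTT-free controls. After three hours at 37 °C, stop with ethanol, add internal standard and extract with hexane.

For GGPP, the fraction lost is 1 − (rate with added Mg²⁺ / rate without). Supplement only the reactions that gain, and compare donors both in one buffer and at their separate optima.

Even for the human enzyme, labs disagree, and chicken may differ again. Let your own titration decide, and check the pH optimum too.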